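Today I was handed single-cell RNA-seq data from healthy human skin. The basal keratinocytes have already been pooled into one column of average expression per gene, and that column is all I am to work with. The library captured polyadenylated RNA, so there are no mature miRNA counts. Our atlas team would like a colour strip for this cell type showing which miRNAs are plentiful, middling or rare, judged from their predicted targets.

First I must cut the legend to two colours, "candidate active" and "no detected repression". Pooled sequencing still gives me one profile in which different genes are compared, just as an array would. Low targets suggest a plentiful miRNA, but high targets give me no grounds for calling it rarer than one with unshifted targets. Both groups probably include many miRNAs already too scarce to repress. High sets also tend to have long, GC-poor 3′UTRs, so a third colour might merely display gene properties.

To assign the colours, I'll keep detected genes, take conserved TargetScan families with over 50 expressed targets, and use all expressed predicted targets as background. I'll test for lowering with one-sided Wilcoxon and Welch tests on log expression at p < 0.1. I'll also rank families by targets below the background median divided by targets above it, taking a similar number from the top. Any two votes earn "candidate active".

I'll check this against random target sets and another donor. The caption should say that abundant miRNAs can be missed and that rarity needs direct measurement.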